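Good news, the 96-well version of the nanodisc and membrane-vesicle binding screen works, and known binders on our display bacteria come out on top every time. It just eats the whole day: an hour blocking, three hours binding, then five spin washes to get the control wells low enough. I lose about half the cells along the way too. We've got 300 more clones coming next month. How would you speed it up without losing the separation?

I'd shorten the incubations first, then cut the washes by making each more complete. Run one pilot plate with a strong binder, a weak binder and non-displaying cells, keeping your current protocol as the reference.

- Block for 15 minutes, or simply include blocker during binding.
- Compare 30, 60 and 90 minutes of binding with shaking. An hour is often enough, though vesicles bind more slowly than nanodiscs.
- Try half and a quarter of the particle concentration, since less input usually needs less washing.
- Compare two, three and five 200 µL washes. Use V-bottom plates at about 3,000 g for 3 to 5 minutes, and remove liquid consistently, leaving about 10 µL. Keep 0.1 to 0.5% BSA in the buffer to reduce cell loss, and avoid detergent.

Losing half over five spins is only 13% per spin, so three washes should leave about two thirds. If spins remain the bottleneck, try 0.45 µm low-binding filter plates, first checking with cell-free wells that your vesicles pass through. If you read by flow, one or two washes followed by dilution may suffice. If you're using lactobacilli with mammalian vesicles and the controls stay high with fewer washes, bacterial lectins may be holding vesicle glycans. Try competing with 50 mM methyl-α-D-mannopyranoside during binding in a few wells, unless you want binders that recognise mannose.

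Choose the fastest condition that still separates the weak binder from the control, which could be about two hours in total. Your 300 clones fit on four plates with controls, so process them together and confirm hits and borderline clones with the original protocol.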